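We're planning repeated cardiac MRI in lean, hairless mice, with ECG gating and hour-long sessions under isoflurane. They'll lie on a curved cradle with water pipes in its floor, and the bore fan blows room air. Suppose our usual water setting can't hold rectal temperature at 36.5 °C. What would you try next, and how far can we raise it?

Consider where the extra heat would have to go in. When an object leaks heat from every side and gains it through one small area, you can restore its center only by making that area hotter still.

For you, the fan strips heat from bare skin, and the belly has to admit the replacement. Hotter water could give you a reassuring rectal reading while exposing that skin to noxious heat, and possibly injury, at every session.

Even ordinary floor heating can take the contact to 44–47 °C while the back stays near 35 °C, so reduce the loss first. Shield the mouse from the draft in an enclosure with air near 36 °C. Then put a fiber-optic probe, calibrated in the magnet, between skin and cradle directly over the pipes. Choose a water setting that keeps this below about 39 °C, ideally within 0.5 °C of your core target.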